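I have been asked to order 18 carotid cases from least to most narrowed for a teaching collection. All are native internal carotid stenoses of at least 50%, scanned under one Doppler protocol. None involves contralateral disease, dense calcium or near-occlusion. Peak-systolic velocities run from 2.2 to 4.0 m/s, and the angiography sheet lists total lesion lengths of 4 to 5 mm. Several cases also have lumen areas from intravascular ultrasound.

A quick sort by velocity would put long lesions too near the severe end, if this collection contained any. From about 7 mm onward, longer carotid stenoses tend to show faster jets at a given lumen area. With a mixture of lengths, I would model velocity against length divided by area.

These lesions, however, all measure 4 to 5 mm. They lie below the range where a length effect has been seen, and they are so similar that length could hardly separate them even if that approximate cutoff were wrong. The ordinary velocity ranking is appropriate, and I will proceed with it.

I will start by reviewing the spectra for proper angle correction and for sampling at the fastest part of the jet. For each case, I will write down the highest peak-systolic and end-diastolic velocities in m/s.

Next I will sort by peak-systolic velocity, placing the 2.2 m/s case at the mild end and the 4.0 m/s case at the tight end. End-diastolic velocity will serve as a consistency check. Where the two measures suggest very different positions, I will reopen the tracing. Cases with nearly equal readings will share a rank, because Doppler cannot reliably resolve small differences in area.

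Then I will compare the order with the available intravascular areas, expecting faster jets generally to accompany smaller openings. Findings about length differ from one laboratory to another, so this is a worthwhile check that the usual reading works in our own material. Anyone adding longer lesions should test for a length effect against reference imaging before merging them into the sequence.

Finally, I will hand over the ranked list with both velocities and the recorded lengths. My cover note will explain that the lesions were uniformly short and needed no adjustment, and that the order is approximate and intended for teaching.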